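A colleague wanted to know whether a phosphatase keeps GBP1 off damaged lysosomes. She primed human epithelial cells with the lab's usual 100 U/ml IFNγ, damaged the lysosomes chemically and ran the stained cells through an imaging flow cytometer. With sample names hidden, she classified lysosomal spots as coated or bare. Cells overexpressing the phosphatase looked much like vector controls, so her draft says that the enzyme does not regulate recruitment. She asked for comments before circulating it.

The draft should say only that the coated fraction was unchanged at 100 U/ml. Such strong priming may supply more GBP1 than the enzyme can restrain. Also, a lysosome stripped of half its coat can still be classified as coated. Blinding and large event counts correct neither weakness.

The most valuable repeat uses far less cytokine. She should dilute IFNγ in roughly threefold steps down to 0.1 U/ml, include untreated cells, and find where recruitment first becomes dependable in controls. That point needs measuring, because evidence for this kind of masking is narrow and comes from another compartment.

There, partway up the curve and at 100 U/ml, she should compare active phosphatase, inactive mutant and vector, confirming comparable GBP1 expression. She should draw masks from the lysosomal marker and export background-subtracted GBP1 intensity per spot, keeping acquisition settings constant and unsaturated. Each run then gives 1 − (active mean / control mean) per dose, with uncertainty estimated across runs. If brightness is unchanged even near threshold, her conclusion becomes convincing.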